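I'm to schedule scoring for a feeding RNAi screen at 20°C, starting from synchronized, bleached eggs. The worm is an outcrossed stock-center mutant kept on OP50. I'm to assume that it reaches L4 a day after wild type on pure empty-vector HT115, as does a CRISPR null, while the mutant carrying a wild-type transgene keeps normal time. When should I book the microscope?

Mixed ages would be the usual worry, but the eggs are synchronized.

What catches my eye is an old stock moving to a new food. Stocks can carry unlisted mutations, and loss of chca-1, for one, barely shows on OP50 yet roughly doubles development time on HT115. For anything like that to fool me, though, the delay would have to come from outside the intended gene. Here an independent allele shares it, on lawns with no OP50 to hide a difference, and restoring the gene removes it. The delay is real biology and belongs in my baseline.

I'll book wild type at its usual time and the mutant a day later, and compare each knockdown with the same genotype on empty vector.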